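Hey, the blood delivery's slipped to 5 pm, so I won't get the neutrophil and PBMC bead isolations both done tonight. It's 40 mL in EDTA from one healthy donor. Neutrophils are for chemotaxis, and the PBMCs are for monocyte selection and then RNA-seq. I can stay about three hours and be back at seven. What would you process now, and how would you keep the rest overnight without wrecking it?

Do the neutrophils and their chemotaxis tonight, because they won't migrate reliably tomorrow. If you can, spin out the PBMCs alongside them and leave only the monocyte selection for seven.

Assuming a whole-blood neutrophil kit and a transwell assay, I'd run it like this:

- At 5:00, take 10 mL for neutrophils, which should give roughly 10 to 30 million. Dilute the other 30 mL 1:1 with PBS, layer over Ficoll, and spin at 400 g for 30 minutes at room temperature with the brake off.
- Isolate the neutrophils during the spin. Keep them at room temperature without calcium or magnesium, then move them into assay medium just before loading.
- By about 6:15, start the chemotaxis, typically for 45 to 60 minutes. Meanwhile, wash the harvested PBMCs twice, including a 10 minute spin at 150 to 200 g to remove platelets.
- Hold the PBMCs at 4°C in a polypropylene tube, at 2 to 5 million per mL in RPMI with 10% FBS. Cold limits transcriptional changes and monocyte sticking.
- Read the assay, or fix the migrated cells to count tomorrow.

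At seven, filter out clumps, check viability, and select the monocytes cold. Lyse them immediately in your RNA buffer and store at minus 80°C. Expect roughly 3 to 6 million.

If the Ficoll won't fit, keep that blood capped at room temperature and process it first thing. You'll get monocytes, but with more granulocyte contamination and larger expression changes, so check their purity. Freezing the PBMCs in 90% FBS with 10% DMSO is better if the morning might slip or your other samples were frozen.

Any overnight hold shifts expression somewhat, so record it and treat the other donors alike. If they were all processed fresh, I'd instead take the monocytes through to lysis tonight and get new blood for chemotaxis.

Before the delivery, prepare the Ficoll tubes, buffers and chemoattractant dilutions, as that could save you half an hour.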